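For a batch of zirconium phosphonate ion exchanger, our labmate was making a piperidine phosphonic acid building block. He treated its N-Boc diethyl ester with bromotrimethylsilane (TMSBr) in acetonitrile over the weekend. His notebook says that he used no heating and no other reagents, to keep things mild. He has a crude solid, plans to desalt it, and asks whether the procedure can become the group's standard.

I would revise it first. Ethyl bromide accumulated all weekend, and leaving out base does not ensure that the piperidine stayed protonated. Desalting is unlikely to remove any resulting N-ethyl compound. Next time, he should charge the dry flask with mercaptopropyl silica and triethylamine together, at three to four equivalents of thiol and of base, before adding eight equivalents of TMSBr on ice. He can then finish at room temperature, filter off the scavenger and work up normally. These amounts are provisional, so he should start small and inspect the desalted product's NMR spectrum for N-ethyl signals.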